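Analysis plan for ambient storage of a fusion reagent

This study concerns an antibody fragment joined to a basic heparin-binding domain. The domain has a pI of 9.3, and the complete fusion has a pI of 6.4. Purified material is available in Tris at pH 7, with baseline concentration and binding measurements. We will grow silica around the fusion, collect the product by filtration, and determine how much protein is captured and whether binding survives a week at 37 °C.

The primary condition will be 50 mM glycine at pH 7.4, free of Tris and additives, with pH monitored. Glycine can capture near-neutral fusions almost entirely, whereas Tris can yield essentially nothing filterable despite a basic domain. Because supporting evidence is sparse, 1 mL pilots will compare glycine, Tris, and Tris with 20 mM calcium chloride against protein-free blanks. We will advance the condition with the highest capture, defined as 1 − (supernatant and wash protein mass)/(input mass). Visible precipitation will not count, since additives such as magnesium can cause it while leaving most protein uncollected.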